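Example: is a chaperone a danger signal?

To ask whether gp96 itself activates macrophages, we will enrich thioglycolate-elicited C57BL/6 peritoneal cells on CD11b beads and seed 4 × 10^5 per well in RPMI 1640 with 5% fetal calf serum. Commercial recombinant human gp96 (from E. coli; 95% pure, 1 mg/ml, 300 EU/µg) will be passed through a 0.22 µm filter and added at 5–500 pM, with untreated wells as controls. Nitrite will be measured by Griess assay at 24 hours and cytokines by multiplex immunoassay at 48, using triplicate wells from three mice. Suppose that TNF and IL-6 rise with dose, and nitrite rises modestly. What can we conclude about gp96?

Macrophages detect bacterial lipopolysaccharide (LPS) through CD14 and TLR4, helped by LPS-binding protein in serum. Elicited peritoneal cells can respond to tens of picograms per millilitre, and respond strongly at around a nanogram per millilitre, releasing TNF, IL-6 and some nitric oxide. Proteins made in E. coli commonly carry LPS. A 0.22 µm filter removes bacteria but lets LPS through, and 95% purity describes only the protein content.

The question is whether this preparation carries enough to matter at such low doses. Taking gp96 as about 96 kDa, 5–500 pM is roughly 0.5–50 ng/ml. At 300 EU/µg, that delivers about 0.15–15 EU/ml. With the rough conversion of 10 EU per nanogram, the wells receive 15 pg/ml to 1.5 ng/ml of LPS. This spans the range from threshold to strong activation, so the gp96 titration is also an effective LPS titration.

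We therefore cannot conclude that gp96 itself activates macrophages. The contaminant alone could produce the rising cytokines, and modest nitrite is just what LPS tends to give without added interferon-γ. Untreated wells contain neither substance and cannot separate them, however consistent the three mice are. Equally, the result does not show that gp96 is inactive.

Repeat the experiment with gp96 from mammalian or insect cells, verified to contribute less than about 0.01 EU/ml at the top dose. Alongside it, run LPS matched to the endotoxin in each preparation. Polymyxin B and protease-digested protein are useful supporting controls, since a response due to gp96 should survive the first and disappear with the second. TLR4-deficient cells would not settle the matter, because gp96 is proposed to use that receptor too. Only activity that persists in the clean preparation, above its matched LPS control, would support calling gp96 a danger signal.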